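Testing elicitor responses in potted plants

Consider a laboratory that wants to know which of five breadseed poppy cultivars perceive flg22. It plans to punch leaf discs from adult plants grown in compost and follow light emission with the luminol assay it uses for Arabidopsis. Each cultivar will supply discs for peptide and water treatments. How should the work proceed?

The standard assay is appropriate. Poppy responses are missed when seedling growth is measured in refreshed sucrose medium, which is why growth tests need sucrose-free, unrefreshed medium. Luminol also misses them in whole sucrose-grown seedlings. Here, however, the material is adult leaf tissue, no seedling culture medium is involved, and luminol detects the reactive oxygen burst.

Include Arabidopsis discs to verify the peptide, compare each cultivar with its own water-treated discs, and repeat independently. Proceed as planned, and count a reproducible peptide-induced burst as a response.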